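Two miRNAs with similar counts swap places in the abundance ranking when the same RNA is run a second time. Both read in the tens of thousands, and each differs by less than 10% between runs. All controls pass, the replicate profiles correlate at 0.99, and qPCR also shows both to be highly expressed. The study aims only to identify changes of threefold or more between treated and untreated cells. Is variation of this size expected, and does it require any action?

Yes, this is normal technical variation, and it needs no corrective action. Differences of under 10% between runs readily arise from pipetting, hybridization and sample processing, and two miRNAs with similar counts will often trade places as a result. For example, one might move from 30,000 to 28,500 while the other moves from 29,000 to 30,500. Their order reverses, although neither measurement has meaningfully changed.

The changes you want to detect are far larger. A 10% difference is about 0.14 on a log2 scale, whereas a threefold change is about 1.58. With passing controls, a correlation of 0.99 and supporting qPCR, you have no reason to rerun these samples or troubleshoot the assay.

As you go on to the treated and untreated comparison, a few routine habits will help:

1. Spend your remaining lanes on biological replicates, with at least three independent experiments and preferably four to six. Variation between cultures will usually exceed what you've seen between runs.
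2. Put treated and untreated samples together in each run, using the same RNA input and reagent lot where possible, so that batch differences can't masquerade as treatment effects.
3. Normalize all samples the same way, and compare each miRNA with itself across conditions. Apply your threefold cutoff together with a statistical test corrected for multiple comparisons.
4. Filter out miRNAs that are near background in both groups, since a few counts can create a large apparent change there. Keep those that are clearly detected in just one group, although their exact fold changes will be uncertain.

For the write-up, describe both miRNAs as highly expressed without naming either as the more abundant. Detection efficiency differs between sequences, so even a consistent small lead wouldn't establish that. You can cite the repeat run as evidence of technical reproducibility, but average the two runs or use just one in the analysis, since they represent a single biological sample.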